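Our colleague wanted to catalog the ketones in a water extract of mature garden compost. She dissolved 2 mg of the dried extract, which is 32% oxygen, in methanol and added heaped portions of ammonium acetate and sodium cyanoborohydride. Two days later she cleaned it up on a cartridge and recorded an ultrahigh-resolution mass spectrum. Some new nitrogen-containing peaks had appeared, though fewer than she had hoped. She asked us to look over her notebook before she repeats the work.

Most people would double the reagents and try again. That could make matters worse, because amination of natural organic matter works best at an intermediate dose. Going fivefold past it can cost about half the nitrogen-containing signal, and the spectrum then looks underdosed. Her single run cannot show which side she is on. The effect is unexplained and has not been established for compost, so she should map it herself.

1. Calculate sample oxygen as mass times oxygen fraction over 16, which is 0.04 mmol here.
2. Set up replicate vials at 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/cyanoborohydride, plus replicates without reagents. The middle dose is 31 mg and 5.0 mg.
3. Use 2 mg of extract in 1 mL of anhydrous methanol under argon, adding the hydride 30 minutes after the acetate. Omit molecular sieves, which reduce recovery.
4. Stir for 48 hours at room temperature and evaporate. Redissolve at pH 2 in a fume hood, as hydrogen cyanide may form, then carry out solid-phase extraction.
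5. Measure negative-mode spectra and the nitrogen in each extract. Adopt the dose where both the nitrogen-containing share of signal and extracted nitrogen are highest. Nearly all new formulas should contain nitrogen.
6. Look for gains of 1.0316 Da per ketone, up to three. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until comparisons between controls yield under 1% as many hits as treated-versus-control comparisons.

If she still needs more conversion, she should keep that dose and stir for 168 hours. She will recover less carbon and probably find only modestly more ketone-bearing ions. Her result is an approximate lower bound, since leftover precursor peaks can mix unreacted ketones with ketone-free isomers, and it is specific to ketones only if aldehydes are scarce.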